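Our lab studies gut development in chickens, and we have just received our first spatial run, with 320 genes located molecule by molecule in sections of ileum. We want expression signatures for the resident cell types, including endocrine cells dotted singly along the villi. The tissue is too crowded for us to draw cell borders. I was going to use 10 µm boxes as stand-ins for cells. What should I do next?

Try 40 µm boxes with independent component analysis, which can extract scattered cell types from mixtures. Boxes of 10 µm may catch so few molecules that components collapse onto lone genes.

The right size for chicken gut is uncertain, so test widths from 10 to 90 µm. At each, apply sctransform, extract about 100 components, standardize each component's loadings, and tally genes with |z| ≥ 3. Find where one-gene components become common and stay comfortably above that size while keeping villi distinguishable. Check that several endocrine markers share a component.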